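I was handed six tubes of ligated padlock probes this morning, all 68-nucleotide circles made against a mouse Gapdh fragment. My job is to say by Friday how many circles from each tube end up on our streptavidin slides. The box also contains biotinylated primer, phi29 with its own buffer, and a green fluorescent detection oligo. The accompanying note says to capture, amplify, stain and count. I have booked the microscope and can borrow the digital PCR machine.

If I simply follow the note, I will report spot totals that do not equal circle totals. The enzyme's own buffer lets products flatten into dim, irregular patches with several hot spots, so I would lose some and double-count others. I need 15% PEG 4000 in the amplification to get about one bright, round spot from each. Ordering compaction oligos would be wasted effort, since they give far lower counts.

I will start with a pilot at 0, 10, 15 and 20% PEG and judge how numerous, bright and round the spots are. The optimum has only been worked out for one slide type, which may not be ours.

For capture, I will use 5 mM Tris (pH 7.5), 1 M NaCl, 0.5 mM EDTA and 0.05% Tween-20 for two hours at 37 °C, keeping the wells wet. Two washes follow. I must save some input and all the unbound material.

Each 50 µl reaction then needs 15 µl of 50% PEG 4000, 5 µl of 10× buffer, 1.25 µl of 10 mM dNTPs, 1 µl of phi29 (10 U/µl) and 27.75 µl of water. It gets two hours at 37 °C, sealed and humidified, and two more washes. Losing the PEG at that point is fine, because the products hold their shape.

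I will stain with 100 nM oligo in capture buffer with 10% dextran sulfate for ten minutes at 37 °C, wash, and take at least three 20× fields. My total is the field mean times well area over field area.

Then I can check myself. Digital PCR across the junction gives input and unbound circles, and their difference should be around half the input. My spot total ought to be close to that difference. I will also dilute one tube serially, aiming within about 1 fM to 10 pM, and look for a log-log slope near one. Any crowded well gets repeated at lower concentration. I will label the results as captured circles, since they do not correct for ligation or capture losses.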